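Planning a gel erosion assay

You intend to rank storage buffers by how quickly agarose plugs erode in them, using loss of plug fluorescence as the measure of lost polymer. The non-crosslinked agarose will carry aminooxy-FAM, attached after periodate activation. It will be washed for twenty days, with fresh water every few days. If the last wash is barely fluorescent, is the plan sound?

A plug loses fluorescent material both when labeled polymer leaves and when unbound dye diffuses out. Unbound FAM can persist through weeks of occasional water changes, and slow release can make the wash look clean. As planned, you could mistake leaching for erosion.

**Check.** Recast at 1.5% and cover with assay buffer. Photobleach three 10 µm spots about 100 µm above the glass, tracking each for 500 seconds and one for up to two hours. They should stay dark, while an identically imaged gel containing free dye recovers.

**Fix.** If the sample recovers, rinse 150 mg with about 100 mL water, 150 mL acetone and 5 mL DMSO. Dissolve for 90 minutes in 20 mL DMSO and precipitate with acetone. Use about 100 mL acetone to rinse, then 200 mL to soak overnight. Rinse with 50 mL water and 100 mL acetone, and air-dry for two days in darkness.

**Decide.** Repeat the check, trying another cycle if recovery persists. Start ranking buffers once the material passes, whichever wash got it there.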